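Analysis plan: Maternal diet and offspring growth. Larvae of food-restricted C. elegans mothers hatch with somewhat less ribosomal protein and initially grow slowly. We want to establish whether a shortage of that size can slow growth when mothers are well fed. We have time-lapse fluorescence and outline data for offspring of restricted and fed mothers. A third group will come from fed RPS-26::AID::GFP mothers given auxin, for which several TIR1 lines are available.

Hatchling protein levels depend on which promoter drives TIR1, and maternal auxin exposure alone does not guarantee a reduction. With *gld-1p*, levels can remain normal even at 1 mM, so normal growth would wrongly suggest that the shortage is unimportant.

We will therefore use homozygous *sun-1p::TIR1* mothers, treated from L4 with 250 µM IAA for 24 hours at 25°C. Offspring will grow individually with abundant food and no auxin.

Before comparing growth, we will require a 10-15% drop in background-subtracted fluorescence per area at hatching, relative to untreated controls of that strain. Driver evidence is limited, so this check is mandatory. Dose will be tuned only once hatchlings respond.

The outcome will be the robust slope of ln volume over 2.5-6 hours after hatching, following a three-point median filter. Later endpoints would be diluted by recovery during L1. We will compare the proportional slowing with that caused by maternal restriction, each against its own control. Because *sun-1p* also acts in embryos, conclusions will concern hatching with less protein, not maternal loading specifically.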